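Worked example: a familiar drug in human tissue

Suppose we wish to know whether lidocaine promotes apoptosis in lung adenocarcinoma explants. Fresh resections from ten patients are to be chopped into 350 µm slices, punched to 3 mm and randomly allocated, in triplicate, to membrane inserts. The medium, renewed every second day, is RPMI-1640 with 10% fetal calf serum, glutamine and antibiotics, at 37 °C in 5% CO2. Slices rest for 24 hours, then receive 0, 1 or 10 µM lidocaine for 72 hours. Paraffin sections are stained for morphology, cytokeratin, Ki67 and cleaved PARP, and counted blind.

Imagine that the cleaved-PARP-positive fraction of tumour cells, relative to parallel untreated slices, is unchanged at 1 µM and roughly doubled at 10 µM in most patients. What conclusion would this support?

It would support the conclusion that 10 µM lidocaine promotes tumour-cell apoptosis in these explants over 72 hours, with no detectable effect at 1 µM.

Cleaved PARP marks caspase activity, while cytokeratin and morphology place it in tumour cells. Random allocation and triplicates even out patchiness within each tumour, and blind counting protects the scoring. The comparison should be paired, with the ten patients as the independent units.

Could four days in culture have caused the deaths instead? Slices do deteriorate, but at 350 µm on inserts, with fresh medium, they generally remain usable for that long. Untreated slices from the same tumour also spend the same time in culture, so background death is already in the denominator. Severe deterioration would tend to hide a drug effect, and would not single out the 10 µM slices in patient after patient.

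The doubling can therefore be attributed to lidocaine, acting ex vivo at about 2.3 µg/mL, a concentration within the plasma range reached during intravenous infusion.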